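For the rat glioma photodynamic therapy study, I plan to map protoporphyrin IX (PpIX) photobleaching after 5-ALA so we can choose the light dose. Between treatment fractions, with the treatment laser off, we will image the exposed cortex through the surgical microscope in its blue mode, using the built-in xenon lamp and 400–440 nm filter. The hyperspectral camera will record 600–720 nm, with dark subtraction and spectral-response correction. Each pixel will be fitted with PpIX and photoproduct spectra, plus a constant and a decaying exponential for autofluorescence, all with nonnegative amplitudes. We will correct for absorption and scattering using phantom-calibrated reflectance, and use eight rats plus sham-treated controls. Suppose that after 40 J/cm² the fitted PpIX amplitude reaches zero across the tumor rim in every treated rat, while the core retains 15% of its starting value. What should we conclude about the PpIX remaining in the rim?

A fitted amplitude of zero means that adding PpIX did not improve the fit, which depends on whether the background model is right. A constant plus a decaying exponential is reasonable for autofluorescence under clean laser or LED excitation. Your source is a broadband xenon lamp behind a filter intended for visual surgery, and even slight red leakage, reflected from cortex, could rival weak fluorescence.

If that leakage rises toward 720 nm, neither background term can follow it. The fit may raise the constant or the photoproduct amplitude to compensate, overshoot near 635 nm, and push PpIX against its lower bound. The rim, which probably starts dimmer, would hit zero first while the core remained measurable. The same optics would do this in all eight rats, so consistency offers little reassurance.

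Treatment light is excluded because the laser is off, and dark subtraction handles camera offset. Neither removes reflected lamp light, and correcting spectral response or tissue attenuation only rescales it. The photoproduct term guards against counting bleaching products as PpIX. Shams will show drift and bleaching by the imaging light, but their PpIX may stay too bright to expose a detection floor.

Depth is a separate limit. Blue excitation samples mainly the top few hundred micrometres, whereas red treatment light reaches millimetres. Even complete surface bleaching could leave PpIX in the infiltrating cells underneath.

I would conclude only that superficial rim PpIX has fallen below this system's detection limit, which is presently unknown. If the rim began at a fifth of the core's signal, the same 15% remainder would be just 3% of the original core signal and could easily be missed. I am confident that zero does not establish depletion, though leakage itself is only a suspicion. Before using 40 J/cm² as the bleaching endpoint, image a nonfluorescent reflector in blue mode and remove any red leakage with a cleanup filter on the lamp. Then run a PpIX dilution series in brain-like phantoms through the same fit, and report the rim as below the lowest concentration you reliably recover.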